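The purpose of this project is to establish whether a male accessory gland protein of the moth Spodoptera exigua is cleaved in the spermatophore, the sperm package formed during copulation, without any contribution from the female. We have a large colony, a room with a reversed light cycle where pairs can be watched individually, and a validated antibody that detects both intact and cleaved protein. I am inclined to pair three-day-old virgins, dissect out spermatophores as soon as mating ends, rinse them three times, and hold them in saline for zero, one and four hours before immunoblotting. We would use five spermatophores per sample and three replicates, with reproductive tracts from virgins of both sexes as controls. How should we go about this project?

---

A moth spermatophore is assembled inside the female, as the male delivers his secretions into her bursa copulatrix over a mating that lasts tens of minutes or more. By the time the pair separates, our protein has therefore already spent a long while where female fluid could reach it. The zero-hour sample is only the start of the saline incubation.

Would three rinses undo that exposure? They should remove loose material from the surface, but female proteases or activating factors could have been enclosed while the wall was forming, or have diffused in afterwards. Cleavage at time zero could then come from either sex. Even a rise over four hours would be ambiguous, since a trapped female enzyme would keep working, as would a male enzyme that she had switched on. The virgin tracts cannot settle this, because intact protein in the male may simply be stored apart from its protease until ejaculation.

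The other worries are smaller. Degradation during handling could mimic processing, but the time course and antibody should help us distinguish a discrete product from general breakdown. Three pools of five are adequate for seeing a clear conversion from one band to another, and more replication would only repeat the same female exposure.

We should therefore make the decisive experiment one with material that has never entered a female, as I am confident the present design risks crediting the male with her contribution. We would collect secretions from the accessory glands, ejaculatory ducts and seminal vesicles of virgin males, incubate them separately and combined for zero, one and four hours, and blot them beside natural spermatophores. As a precaution, we should include a mixture with protease inhibitors and require a matching fragment size in the uninhibited mixture and the spermatophore. That result would show that male components suffice for the cleavage. A negative result would leave the question open, since saline may not reproduce conditions inside the spermatophore.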